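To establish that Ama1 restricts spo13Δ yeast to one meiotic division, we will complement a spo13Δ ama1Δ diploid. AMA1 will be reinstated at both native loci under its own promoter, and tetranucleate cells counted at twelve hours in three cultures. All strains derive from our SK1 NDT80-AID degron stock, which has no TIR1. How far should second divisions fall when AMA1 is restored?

Many reviewers would ask about overexpression of the complementing gene, but native loci and the native promoter answer that.

My question concerns what remains after complementation. Putting one gene back returns a strain to its own background, and this background has a tag on a regulator of that gene. Such tags can act as partial loss-of-function alleles, silent in healthy cells and influential in mutants, however consistently they are carried.

The complemented strain is effectively spo13Δ with tagged Ndt80. That protein is present at around a tenth of its usual level even without TIR1, and the tag alone substantially suppresses spo13Δ. Expect second divisions to fall only from roughly 70% to roughly half. Anyone awaiting a return to a single division would wrongly blame the construct, while continuing to credit ama1Δ with the entire rescue.

Make tagged spo13Δ the benchmark for full complementation, and build an untagged double mutant, which should divide once. Extend these to tagged and untagged versions of the wild type, both singles and the double. Confirm the shortage of Ndt80 across matched stages with an antibody that detects both forms. Then attribute to AMA1 only the difference between double mutant and spo13Δ within a background, and state that this difference depends on the tag.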